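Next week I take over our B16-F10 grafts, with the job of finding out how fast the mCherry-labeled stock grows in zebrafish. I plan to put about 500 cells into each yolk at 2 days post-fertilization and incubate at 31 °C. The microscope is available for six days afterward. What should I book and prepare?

I need the microscope daily, from day 0. B16 in yolk expands for three days and then drops sharply, so a final photograph alone would miss its growth.

Since findings vary among labs, I'll first run yolk beside the perivitelline space at 31 °C, switching if only the latter supports growth. I'll track calibrated area × mean fluorescence. If it peaks, I'll report peak/initial and final/peak; otherwise, final/initial will do.

Dexamethasone prevents the late drop, so my six-day yolk grafts will get a tolerated dose, with vehicle-treated siblings as controls.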